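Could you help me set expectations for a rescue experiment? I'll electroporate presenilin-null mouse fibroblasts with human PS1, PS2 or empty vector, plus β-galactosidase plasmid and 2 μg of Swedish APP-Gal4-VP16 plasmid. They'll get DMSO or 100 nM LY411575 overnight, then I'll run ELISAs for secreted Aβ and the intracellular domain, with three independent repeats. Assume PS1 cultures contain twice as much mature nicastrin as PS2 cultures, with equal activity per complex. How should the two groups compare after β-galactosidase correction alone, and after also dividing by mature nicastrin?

Gamma-secretase cuts the C-terminal fragment left after APP is shed, so your ELISAs will track enzyme amount only if that fragment is in adequate supply. If both cultures cleaved nearly all of it as it appeared, they would release similar amounts of product, and dividing by nicastrin would make PS2 look up to twice as active per complex.

That is unlikely in your setup. You are overexpressing APP from a plasmid, and the Swedish mutation favours the β-cleavage that supplies C99, the precursor of Aβ. Meanwhile, the number of complexes is capped by the cells' own nicastrin, APH-1 and PEN-2, however much presenilin you add. Both features favour a standing pool of uncleaved substrate, so output should follow the amount of enzyme.

**After β-galactosidase correction alone, expect PS1 to give about twice as much Aβ and intracellular domain as PS2. After also dividing by mature nicastrin, expect the two to be about equal.** The first correction accounts for transfection efficiency, while the second accounts for the number of assembled complexes. For example, 100 and 50 units divided by nicastrin values of 2 and 1 both become 50.

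Empty vector should sit near background, and 100 nM LY411575 should bring both rescued groups close to that level. Subtract the inhibitor-treated signal before normalizing, and calculate the ratios within each of your three repeats, allowing for extra scatter from the nicastrin measurement.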